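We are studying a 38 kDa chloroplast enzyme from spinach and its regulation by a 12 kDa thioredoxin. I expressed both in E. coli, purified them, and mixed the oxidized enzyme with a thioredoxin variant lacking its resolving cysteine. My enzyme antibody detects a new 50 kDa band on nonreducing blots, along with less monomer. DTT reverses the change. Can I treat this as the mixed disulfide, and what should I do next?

In leaf extracts, the plentiful Rubisco large subunit can give extra nonspecific signal near 50 kDa when reductant is left out. Your proteins were purified from E. coli, so there is no Rubisco to cause this. The usual reading holds: a reversible band of the combined mass, formed at the monomer's expense, supports a mixed disulfide. Run each protein alone beside the mixture, confirm that the band requires both, and probe for thioredoxin. Then map the linked cysteines by mutagenesis or by mass spectrometry of an unreduced digest.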